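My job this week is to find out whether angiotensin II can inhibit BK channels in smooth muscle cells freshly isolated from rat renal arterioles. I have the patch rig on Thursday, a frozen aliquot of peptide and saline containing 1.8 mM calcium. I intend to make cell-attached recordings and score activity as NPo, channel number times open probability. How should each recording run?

Ordinarily I would compare baseline with peptide, but here angiotensin II alone raises calcium without detectably changing BK activity. Yet it removes about 90% of that activity when ionomycin already holds calcium high.

So after baseline I'll add 1 µM ionomycin, record the plateau, then add 100 nM angiotensin II with ionomycin still present. Inhibition is 1 − NPo(both)/NPo(ionomycin). Other cells will get vehicle at that point, to account for fading. This won't establish inhibition at physiological calcium, so I'll write it up as inhibition at high calcium.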